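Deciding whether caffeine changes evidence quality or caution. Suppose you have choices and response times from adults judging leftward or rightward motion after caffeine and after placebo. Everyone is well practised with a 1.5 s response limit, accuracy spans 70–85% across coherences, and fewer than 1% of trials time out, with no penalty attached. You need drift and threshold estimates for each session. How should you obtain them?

The detail that matters is the practised limit, which rare timeouts do not prove harmless. Under these conditions, estimated accuracy can converge near chance at the deadline across coherences. A model that misses such a decline may distort the parameters you want to compare. Reports from different labs are mixed, so establish what your sessions show.

1. For caffeine and placebo separately, count timeouts and graph accuracy against response time with confidence intervals.
2. Fit fixed bounds, then a version adding one shared, rising urgency signal to both accumulators, with free offset, shape and scale. Give both models drift variability. Urgency's advantage is established only where misses are heavily penalized, so here it is a candidate.
3. Compare predicted timeouts and late accuracy with the data, and compare BIC. Retain fixed bounds if they match both features and BIC is comparable.
4. If timeouts are rarer or the decline steeper than predicted, test urgency against timed guessing and collect blocks without a limit.

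When late responses are too thin to separate the models, claim only those caffeine effects that hold under both fixed bounds and urgency.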